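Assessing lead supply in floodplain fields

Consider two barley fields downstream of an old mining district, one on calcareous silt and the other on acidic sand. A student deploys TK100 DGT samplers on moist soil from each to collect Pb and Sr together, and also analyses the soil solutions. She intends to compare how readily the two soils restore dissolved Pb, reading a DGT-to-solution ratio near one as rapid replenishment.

The choice of resin is what would catch a soil chemist's eye. TK100 carries an acidic extractant that releases protons whenever it captures cations. These can detach Pb from nearby particles, so a soil with poor natural resupply may seem well supplied. Ratios can be about threefold too high even in calcareous soil, and around tenfold in weakly buffered soil. No universal correction is therefore possible.

The student should deploy Chelex alongside TK100. For each resin, she calculates cDGT = MΔg/(DAt) from the recovery-corrected mass M, diffusion layer thickness Δg, diffusion coefficient D, window area A and time t. Dividing by solution Pb gives R. Where TK100 reads clearly higher, the Chelex value decides the matter, with about 0.2 indicating limited resupply. A TK100 ratio below one may still be inflated.

Acidification remains the probable cause rather than a proven one, and she can test it by comparing pH at the sampler face and in bulk soil. Her TK100 samplers remain useful for isotope ratios and for Sr, which Chelex greatly underestimates.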